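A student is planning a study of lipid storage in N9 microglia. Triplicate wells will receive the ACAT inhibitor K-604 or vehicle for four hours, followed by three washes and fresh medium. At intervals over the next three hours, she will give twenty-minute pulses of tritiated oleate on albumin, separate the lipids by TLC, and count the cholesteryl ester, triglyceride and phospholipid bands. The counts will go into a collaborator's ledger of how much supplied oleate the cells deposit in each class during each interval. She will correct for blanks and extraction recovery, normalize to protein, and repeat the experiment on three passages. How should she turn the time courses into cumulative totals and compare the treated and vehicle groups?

Each pulse measures net deposition over twenty minutes in a separate set of wells, so it supplies an average rate for that window. Simply adding the counts would give a three-hour total only if the pulses covered the whole period without gaps.

For a treatment effect to appear, some consequence of ACAT inhibition must outlast the washes. K-604 is a competitive inhibitor and may leave quickly, allowing esterification to recover or even overshoot as accumulated cholesterol reaches the enzyme. The speed is uncertain, but any such recovery belongs in the ledger. The risk is only that early suppression and later rebound cancel in the total, which the interval values will reveal.

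Unlabeled fatty acids inside the cells could also dilute the tracer differently between groups. That would undermine a claim about total lipid synthesis, but the ledger concerns supplied oleate, for which the medium's specific activity is the correct conversion. Extraction losses and differences in cell mass are already covered. Turnover matters only to the wording, since summed deposition need not equal what would remain after three hours of continuous feeding.

The experiment can proceed unchanged. She should convert corrected counts to disintegrations per minute and divide by the oleate's specific activity, protein and pulse duration to obtain picomoles per milligram per minute. Contiguous pulses can be summed as amounts. Otherwise, she should place each rate at its pulse midpoint, integrate by trapezoids, and add the outer halves of the first and last pulses, reporting estimated cumulative deposition under pulse conditions. Averaging triplicates gives one total per lipid class, treatment and passage. Treated and vehicle totals are then paired within passage, with the three differences, their mean and its confidence interval shown beside the rate curves.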